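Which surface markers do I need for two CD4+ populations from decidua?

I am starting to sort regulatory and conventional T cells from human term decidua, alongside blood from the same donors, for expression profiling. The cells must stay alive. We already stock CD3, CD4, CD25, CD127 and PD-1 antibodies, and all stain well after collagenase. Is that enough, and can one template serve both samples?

Add CD26 and make two templates. Blood can stay on CD25/CD127. In decidua, that combination misses Tregs that express CD127, so use CD25-high CD26-low instead. Draw the conventional gate around CD25-low/intermediate cells, stopping short of the Treg boundary, with no PD-1 or CD127 restriction. PD-1-high FOXP3-negative cells look more like conventional effectors than another regulatory subset, and dropping them biases you towards resting cells. Experience elsewhere is mixed, so overlay FOXP3/Helios double-positive cells from fixed spare digest on both plots, and check what each gate loses and admits.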